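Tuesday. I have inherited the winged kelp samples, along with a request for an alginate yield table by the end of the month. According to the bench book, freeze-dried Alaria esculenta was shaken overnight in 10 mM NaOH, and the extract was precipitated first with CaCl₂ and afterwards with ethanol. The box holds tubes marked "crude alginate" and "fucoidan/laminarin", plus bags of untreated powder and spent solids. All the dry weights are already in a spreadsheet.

The alkali was only 10 mM, and that catches my eye. It would release fucoidan while probably leaving most alginate bound to calcium in the cell walls. I would still get a pellet, but it could contain more fucose than mannuronic acid, so even "crude alginate" may be the wrong label.

If I tabulate those weights, I could be several times too high, conceivably ten times or worse. There is little evidence behind that range, and retained salt may contribute, so I need these samples' own compositions.

I'll wash, dry and reweigh the precipitates, then hydrolyse portions beside a known alginate. Anion-exchange chromatography will give me both uronic acids, fucose and glucose, and I'll measure ash too. The ethanol tubes must go in the same run, since any alginate that calcium missed could be there.

For each tube, I'll sum the recovery-corrected mannuronic and guluronic mass fractions, multiply by 0.907 and the precipitate mass, and express that as a percentage of the dry kelp. Analysing the powder and spent solids will show whether that much was actually released. Then I'll relabel the tubes by what they contain.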